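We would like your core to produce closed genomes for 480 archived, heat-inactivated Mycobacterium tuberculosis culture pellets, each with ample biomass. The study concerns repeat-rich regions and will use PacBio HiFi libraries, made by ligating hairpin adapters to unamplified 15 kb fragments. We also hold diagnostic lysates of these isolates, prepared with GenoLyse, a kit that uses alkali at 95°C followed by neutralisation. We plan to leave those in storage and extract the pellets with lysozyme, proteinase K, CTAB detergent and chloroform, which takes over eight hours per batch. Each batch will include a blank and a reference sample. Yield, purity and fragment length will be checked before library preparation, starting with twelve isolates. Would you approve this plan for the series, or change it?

Eight hours a batch across 480 isolates is a lot of work, so let's first see whether the stored lysates could spare us. Hot alkali separates DNA strands, and neutralising a whole genome does not put them back into long, clean duplexes. That is fine for PCR, but hairpin ligation needs double-stranded ends. Amplifying our way around it would sacrifice length and even coverage in the repeats you care about. The lysates can stay where they are.

That leaves us trusting that the pellets still contain long duplex DNA, although they were heated too. Suppose inactivation melted or broke it. We could then extract plenty of clean material and still make poor libraries, however gentle the chemistry.

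But would heat alone do that? I know this genome is about 65% GC, which makes it hard to melt, and inside cells it is surrounded by stabilising salts at roughly neutral pH. Long, intertwined strands that only partly open can also zip back together. Common inactivation around 80°C should largely preserve the duplex. Prolonged boiling or autoclaving would be more damaging, but that severity should generally show up as poor double-stranded yield or short fragments, and you are checking yield and length on twelve isolates first. Hidden nicks remain a risk, though library preparation includes damage repair. On balance, usable DNA is the stronger expectation.

What about the waxy wall defeating the enzymes? It may reduce recovery, but you have ample biomass, and bead beating would buy yield at the expense of length. Polysaccharide carryover is what CTAB and chloroform are there to remove, with the purity check behind them. As for closure, accurate 15 kb reads should span the insertion sequences and most repetitive genes in this organism, even if an occasional large duplication resists assembly.

So I am fairly confident the slow extraction earns its time, and the staged start already covers the main uncertainty. I would approve the plan as written and begin with your twelve isolates.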